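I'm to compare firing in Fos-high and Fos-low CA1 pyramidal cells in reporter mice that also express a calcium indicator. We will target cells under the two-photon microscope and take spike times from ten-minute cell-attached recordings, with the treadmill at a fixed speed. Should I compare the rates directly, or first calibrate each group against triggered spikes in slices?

Differences in locomotion come to mind first, but the fixed speed deals with those.

Could my measure favour one group for an unrelated reason? That happens when a second trait feeds a score, as when protein interaction predictors gain accuracy by favouring easy, self-binding pairs. With these cells the candidate is fluorescence per spike. Fos-induced cells give smaller transients in slices, so shared inference probably undercounts them, and equal imaging estimates would suggest more or differently patterned firing.

For that to operate, though, the counts must come from fluorescence. Mine come from an electrode, which registers an action potential whatever the size of its calcium transient. I'll skip the slices, divide spike counts by recording time, and compare the groups directly, with cells nested within mice.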